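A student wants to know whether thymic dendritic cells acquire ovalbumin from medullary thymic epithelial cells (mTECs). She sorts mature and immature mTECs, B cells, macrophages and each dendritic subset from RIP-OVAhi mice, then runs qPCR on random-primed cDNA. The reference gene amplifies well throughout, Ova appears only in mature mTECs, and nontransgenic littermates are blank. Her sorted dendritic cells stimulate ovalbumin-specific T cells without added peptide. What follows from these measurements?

Begin with what produces the signal. Random primers copy both sense RNA (S) and antisense RNA (A), and the two cDNAs give the same amplicon. The signal is therefore roughly proportional to S + A, although only S can encode ovalbumin.

A positive sum leaves S unknown. That matters in RIP-mOVA thymus, where the same promoter comes with Ova signal in several antigen-presenting subsets, including dendritic cells, possibly because of antisense transcription. There, each strand needs its own reverse transcription.

In this student's dendritic cells, however, the sum is undetectable. Neither term can be negative, so S ≤ S + A, and S also lies below the detection limit. The reference gene shows that the cDNA is usable, and the mature mTECs show that the Ova assay works. She has verified restriction in her own line, and separating the strands would add little.

She can report expression as usual, using 2^(−ΔΔCt) with mature mTECs as the calibrator and listing the other populations as not detected. Her dendritic cells present an antigen whose transcript they lack, which supports transfer. The conclusion applies to secreted ovalbumin, the form this line makes.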